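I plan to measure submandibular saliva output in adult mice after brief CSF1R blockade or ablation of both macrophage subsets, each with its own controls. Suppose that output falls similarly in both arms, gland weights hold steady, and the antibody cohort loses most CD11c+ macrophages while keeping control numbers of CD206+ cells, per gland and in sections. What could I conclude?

Attributing an effect to one population is risky when the drug's target is shared, because a second population may disappear unnoticed. That can happen to CD206+ cells under CSF1R blockade: labs get mixed results, so sparing needs checking for each regimen. In your scenario, however, absolute counts and imaging already establish it in the very cohort being tested.

You could therefore take the usual reading. Both treatments remove CD11c+ macrophages and both reduce secretion, which implicates those cells in supporting saliva output. Report it that way, as evidence for a CD11c+ role that leaves open a contribution from CD206+ cells.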